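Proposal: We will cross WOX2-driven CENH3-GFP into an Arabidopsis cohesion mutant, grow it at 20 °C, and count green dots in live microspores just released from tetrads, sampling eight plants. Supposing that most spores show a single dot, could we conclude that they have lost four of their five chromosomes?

Review: This plan credits all the light in one channel to the label. Specimens make optical signals of their own, which can change with time. Bacteria, for instance, can lighten coloured wood liquor, so that fading colour hides their growth in turbidity readings.

Here the specimen can add a spot. Meiocytes, tetrads and young microspores may carry one green autofluorescent dot until the mid-uninucleate stage, before WOX2 labelling begins. A normal spore could therefore give your result, and you would wrongly infer massive loss.

Reports differ between labs, so check a nontransgenic bud series at identical settings. Then count late uninucleate spores, where the reporter is visible and the single nucleus is still decondensed. Compare three replicates of at least 100 with a normal diploid, and confirm apparent losses in meiosis II spreads.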